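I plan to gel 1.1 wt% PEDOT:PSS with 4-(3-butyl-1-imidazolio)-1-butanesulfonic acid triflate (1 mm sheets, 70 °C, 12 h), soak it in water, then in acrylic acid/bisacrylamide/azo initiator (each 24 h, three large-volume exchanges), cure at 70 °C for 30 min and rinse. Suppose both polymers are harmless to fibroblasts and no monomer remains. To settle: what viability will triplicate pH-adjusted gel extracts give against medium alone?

A fibroblast in this assay never touches the gel. It experiences only what the gel has added to the medium or taken from it, first as an immediate change in pH and osmolality, then as a day or so of exposure to dissolved material.

One candidate is ionic liquid retained by the negatively charged PSS and later displaced by medium salts. An ordinary imidazolium cation could behave that way. This one, however, carries a tethered sulfonic acid that loses its proton in water, leaving a very soluble zwitterion with no net charge and little reason to act as a counterion. Triflate is repelled by the excess PSS, although a little may pair with PEDOT. A small molecule diffuses out of a 1 mm sheet in roughly tens of minutes, whereas washing lasts two days. Even tenfold dilution at each of six exchanges would reduce the free material about a millionfold. Harm would probably require something approaching millimolar concentrations in the extract, and such carryover is unlikely.

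The other candidate is the poly(acrylic acid), which exchanges protons for cations in the medium. Without correction, the cell would acidify within minutes, round up and slow its metabolism, but the pH is restored before it meets the extract. The added base largely replaces sodium taken up by the gel. Some calcium and magnesium may also be lost, although attachment and growth would suffer appreciably only with severe depletion. That is mainly a concern with a large mass of gel in little medium. At an ordinary extraction ratio, the cell should remain spread and metabolically active until the readout.

The extracts should therefore give viability close to that of medium alone, roughly 90 to 100%, and comfortably above the usual 70% cytotoxicity threshold. Retained ionic liquid is unlikely to change that result.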